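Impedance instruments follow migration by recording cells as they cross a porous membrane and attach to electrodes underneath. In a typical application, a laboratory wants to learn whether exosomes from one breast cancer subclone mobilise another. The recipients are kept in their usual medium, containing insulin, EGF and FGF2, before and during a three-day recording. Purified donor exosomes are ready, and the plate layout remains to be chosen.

Include wells in which recipient secretion is suppressed. The cells' own exosomes and the supplements may saturate migration, giving overlapping traces even when donor exosomes are active.

Find a GW4869 dose that lowers vesicle release per cell while preserving viability throughout the recording. Cross inhibitor or matched DMSO with donor exosomes or plain liposomes. The primary contrast is exosomes minus liposomes under inhibition. Across independent runs, test whether it exceeds the same contrast under DMSO. Rescue shows activity when the recipients' supply is reduced. Saturation itself remains an unproven explanation.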